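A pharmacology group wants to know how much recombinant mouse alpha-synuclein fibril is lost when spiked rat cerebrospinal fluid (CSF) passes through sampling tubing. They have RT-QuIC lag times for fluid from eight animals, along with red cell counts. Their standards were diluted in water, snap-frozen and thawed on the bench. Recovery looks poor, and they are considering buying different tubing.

**Why might recovery look poor even if the tubing retains nothing?**

The standards may have become faster. Freezing and thawing fibrils already diluted in water can markedly shorten lags after one cycle, and further after five, with the greatest change at low concentrations. Fibrils in CSF show no obvious shift, so they would read too low against that curve. Fragmentation is a possible but unproven cause. The seeds' own thioflavin T signal is no check, because it can fall while activity rises. Evidence is narrow, and the group must establish whether mouse fibrils and rat CSF behave this way.

**What should the group run?**

They should store concentrated stock in single-use aliquots, dilute it fresh, and log freezing before and after dilution separately. Next, they should put complete series in water and seed-negative CSF through zero, one and five cycles. These run together in replicate wells, in three independent experiments, with unseeded controls that must stay flat.

The working calibration belongs in seed-negative CSF. Since CSF can accelerate or inhibit the reaction, they should also spike one dose into several animals' fluid alongside water, and treat quantities across animals as approximate. Even invisible blood can add hours and lower estimates, so they should consult the cell counts and allow longer runs. Old water dilutions can serve for practice, with the usual run length kept until the shift is measured.

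**How do they calculate the error?**

Someone blind to the conditions scores lag as the last reading before fluorescence leaves baseline. They fit lag = a − b × log10(concentration) over the straight region. With Δt as sample lag minus standard lag at equal concentration, apparent/true concentration = 10^(−Δt/b). If b were 4 hours and the standards ran 4 hours early, complete recovery would look like 10%. They must compare slopes too, because one offset cannot repair a curve whose weak end has moved most.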